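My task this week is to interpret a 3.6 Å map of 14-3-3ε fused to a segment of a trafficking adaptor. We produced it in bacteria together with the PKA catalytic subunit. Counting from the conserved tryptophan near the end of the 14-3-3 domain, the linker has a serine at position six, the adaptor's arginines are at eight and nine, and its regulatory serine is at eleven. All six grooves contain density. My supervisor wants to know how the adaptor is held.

At this resolution, side chains say little, but a chain still cannot stretch more than about 3.5 Å per residue. That helps because I have two candidates. PKA may also modify serine six, whose arginines lie downstream, and that stretch could bind backwards. A borrowed model would conceal this.

I will calculate maps without peptide, remembering that an isolated peak could be sulfate. Then I will measure from the tryptophan alpha carbon of each nearby subunit, including symmetry mates, to the bound residue's alpha carbon. Serine six reaches about 21 Å and serine eleven about 38 Å. A gap well beyond 21 Å excludes six for that subunit, but a short gap excludes neither, since tethers loop.

The connecting density matters most. I will count the residues it holds and see which end of the groove it enters. An unbroken path too short for eleven favors the linker. For each groove, I will refine feasible candidates identically in both directions and compare omit density and geometry, reporting ties as ambiguous.

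Reversed binding rests on slim evidence, so I would test it by changing serine six to alanine and looking for altered density. Our next linker will omit serine and threonine.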